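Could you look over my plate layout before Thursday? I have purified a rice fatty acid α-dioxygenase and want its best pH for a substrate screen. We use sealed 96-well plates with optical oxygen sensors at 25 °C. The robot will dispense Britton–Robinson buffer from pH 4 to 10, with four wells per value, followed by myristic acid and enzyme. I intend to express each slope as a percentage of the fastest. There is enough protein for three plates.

Britton–Robinson buffer contains phosphate, so your robot would put a possible α-dioxygenase inhibitor in every well. Such mixtures can cost around nine tenths of the activity and make a broad optimum look sharp. Percentages will not rescue the curve, because inhibition can change with pH. I would replace the mixture as follows.

1. Make three separate 0.2 M stocks. Per 100 mL, use 1.64 g anhydrous sodium acetate for pH 4–6, 2.42 g Tris base for pH 7–9, and 1.50 g glycine for pH 9–10. Titrate at 25 °C, using HCl for the first two and NaOH for glycine. Dispense to 0.1 M final.

2. Give every plate reference wells containing Tris at pH 7. Use 2 mM myristic acid and 1% (v/v) Triton X-100 throughout, since detergent raises the measured activity considerably. Include enzyme-free blanks.

3. Run the profile on the first plate, with both Tris and glycine at pH 9, and fit initial slopes.

4. Use the second plate to vet any other buffer you want. Add increasing amounts to the reference assay at matched pH and ionic strength, and reject it if rates decline beyond replicate scatter. Leave PIPES, HEPES and MOPS out of the initial profile, and regard MES and TAPS as unvalidated.

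5. Measure pH before and after the reactions. Acetate at 6 and Tris at 7 buffer weakly, though they should cope with the roughly 0.25 mM oxygen available. Neither holds 6.5 well.

6. Draw one series per buffer, leaving any step at pH 9 visible. If the peak is narrow, spend the third plate confirming it in a second buffer.

Low rates in acid may partly reflect poorly dissolved substrate. Also, few homologues have been examined and the mechanism is unknown, so your own comparisons decide. You can return to the mixture if it matches the single buffers throughout.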